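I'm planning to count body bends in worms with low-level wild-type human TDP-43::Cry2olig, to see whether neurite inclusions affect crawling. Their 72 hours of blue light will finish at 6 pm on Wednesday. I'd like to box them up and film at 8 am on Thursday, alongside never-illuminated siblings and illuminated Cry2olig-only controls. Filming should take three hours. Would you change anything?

Yes, shift illumination to end at 8 am on Thursday, film straight away, and stay within six hours. These inclusions seem immobile in one-minute photobleaching tests through six dark hours, but are gone after roughly twelve, and you would be waiting fourteen. Whether they come apart or neurons clear them is unresolved.

Labs differ in what they find, so first count neurite inclusions in separate cohorts at 0, 3, 6, 12 and 24 hours, against your unlit siblings. Then schedule the last film before those counts begin to drop.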